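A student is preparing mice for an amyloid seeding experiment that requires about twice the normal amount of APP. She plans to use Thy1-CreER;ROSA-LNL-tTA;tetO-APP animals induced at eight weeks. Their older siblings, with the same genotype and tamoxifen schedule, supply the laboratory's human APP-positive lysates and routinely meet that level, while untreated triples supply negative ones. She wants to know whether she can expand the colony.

Human APP appears in such lysates when CreER unlocks a converter whose tTA activates tetO-APP.

**When should complete failure be considered?** It is possible in any untested combination. Even the strong-promoter ztTA converter can leave tetO-APP silent with neuronal CreER.

**Does that concern apply here?** It does not. The siblings show that this exact cross and induction schedule deliver enough protein.

**What should she do?** She should expand as planned, genotype the litters and keep her usual controls, reporting APP/GAPDH divided by the nontransgenic mean ratio. No converter comparison is needed.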